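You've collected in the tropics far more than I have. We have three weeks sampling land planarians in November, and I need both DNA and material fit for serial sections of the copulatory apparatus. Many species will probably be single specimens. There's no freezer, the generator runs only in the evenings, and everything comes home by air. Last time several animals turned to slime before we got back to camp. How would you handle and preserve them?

I'd put a snip of each animal in ethanol and fix the rest in formalin the same day. Neither needs a freezer. The slime usually comes from heat or injury.

1. Lift worms with a wet brush into individual pots with damp leaves. Carry them shaded in a box wrapped in wet cloth, and take both preservatives along to fix damaged animals immediately.
2. Photograph each alive with a scale, including the underside and eyes.
3. Cut 2 to 3 mm from the tail, well clear of the gonopore, into 96 to 100% ethanol. Use a lateral snip ahead of the pharynx if the tail is short. Change the ethanol next day, and keep these tools away from formalin.
4. Kill the remainder with a quick pour of very hot water to limit contortion, lay it straight on formalin-soaked paper, then immerse in ten volumes of 10% buffered formalin for at least 48 hours.
5. Transfer to 70% ethanol, with matching pencil labels for body and snip.

If formalin is unavailable, 70 to 80% ethanol gives poorer but usable sections.

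For flying, IATA special provision A180 allows 30 ml of free liquid per inner package and one litre per box, with heat-sealed double bagging and absorbent. Arrange airline agreement and export permits now.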